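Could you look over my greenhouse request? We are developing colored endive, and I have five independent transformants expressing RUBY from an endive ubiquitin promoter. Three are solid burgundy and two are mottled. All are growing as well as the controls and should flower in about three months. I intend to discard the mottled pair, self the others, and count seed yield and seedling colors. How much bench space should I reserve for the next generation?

Reserve it only after counting filled seed, and arrange wild-type pollen now. In lettuce, a close relative, plants made uniformly red by RUBY under the native ubiquitin promoter can look healthy, make yellow pollen, and still give just 0–50 selfed seeds. The failure appears to be on the male side. Endive may be unaffected, as most species seem to be, so test it in a way that also protects your lines.

1. Keep the mottled pair, since patchy lettuce usually sets seed.
2. Raise staggered batches of wild-type endive to cover the flowering period.
3. From the first bloom, put wild-type pollen on some heads of each burgundy plant and tag them. Let others self.
4. Compare filled seeds per head among crossed heads, selfed heads and selfed controls. If the controls self well but the burgundy plants need donor pollen, suspect male sterility and keep crossing.

Until you have those counts, assume tens of progeny per line. If selfing fails and you need bulk seed, try a weaker cassette and accept paler leaves.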